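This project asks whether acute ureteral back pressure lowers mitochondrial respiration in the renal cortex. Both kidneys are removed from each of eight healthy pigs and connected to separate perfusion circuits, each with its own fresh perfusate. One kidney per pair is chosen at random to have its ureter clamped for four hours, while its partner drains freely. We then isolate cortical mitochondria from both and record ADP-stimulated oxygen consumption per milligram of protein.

The freely draining kidney will serve as the control. In a living animal with one blocked ureter, that choice could hide injury, because the opposite kidney takes on extra filtration and receives the same circulating signals. Sham-operated animals would then be required. Here, clamping begins after the organs are on separate circuits, so neither can influence the other.

We will therefore calculate clamped minus draining respiration for each pig and report the mean difference with its paired 95% confidence interval. This estimates the effect of clamping during perfusion.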